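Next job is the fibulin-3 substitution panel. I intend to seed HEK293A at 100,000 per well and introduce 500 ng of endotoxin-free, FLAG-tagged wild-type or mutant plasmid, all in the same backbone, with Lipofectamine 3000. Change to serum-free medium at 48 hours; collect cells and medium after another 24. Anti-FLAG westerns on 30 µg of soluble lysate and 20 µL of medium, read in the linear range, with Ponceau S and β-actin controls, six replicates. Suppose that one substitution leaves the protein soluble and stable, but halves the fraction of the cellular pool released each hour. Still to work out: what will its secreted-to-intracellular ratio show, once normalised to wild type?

Let's call the cellular pool C and the fraction released per hour k. The medium collects k times the average pool over 24 hours, and the lysate gives us the final pool. If the pool is fairly steady, our ratio is proportional to k × 24 hours.

What else could differ between mutant and wild type? The mutant might transfect or express less well. But halving expression halves both bands, so it cancels. To fake a twofold defect, expression would have to differ enough to change the secretion machinery's efficiency or push a band out of the linear range. With the same backbone, DNA dose and linear detection, that is unlikely.

We also load lysate by protein but medium by volume, so cell number does not cancel automatically. We would need about half as many cells in the mutant wells to mimic this effect, which a soluble, stable variant is unlikely to cause. Total lysate protein lets us check and correct that.

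Finally, the slower mutant pool takes longer to follow changes in expression, so its final size may represent the collection period slightly differently. By 48 to 72 hours, with secretion normally taking a few hours, that should be a modest effect.

We should therefore see a normalised ratio of about 0.5. The medium band itself need not halve: a stable protein can build up towards twice the cellular pool and restore nearly normal output. The ratio halves either way, correctly reporting the lower fractional release.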